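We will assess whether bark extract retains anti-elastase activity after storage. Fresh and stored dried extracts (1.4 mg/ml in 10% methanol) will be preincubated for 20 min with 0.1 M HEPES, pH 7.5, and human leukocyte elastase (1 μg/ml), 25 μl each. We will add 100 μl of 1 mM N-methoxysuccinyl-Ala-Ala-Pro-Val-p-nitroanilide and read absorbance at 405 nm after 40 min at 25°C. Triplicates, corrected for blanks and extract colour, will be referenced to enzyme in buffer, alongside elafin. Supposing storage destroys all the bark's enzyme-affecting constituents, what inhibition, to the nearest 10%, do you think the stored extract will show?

Once the bark's enzyme-affecting constituents are gone, the stored sample amounts to inert material in 10% methanol. Since the reference is enzyme in buffer, any effect of that methanol would be credited to the extract, so its concentration is the first thing to work out.

During preincubation, 25 μl of extract sits in 75 μl, giving about 3.3% methanol for 20 minutes. Adding substrate brings the volume to 175 μl and the methanol to about 1.4%. To move the rounded answer to 10%, this exposure would have to remove at least 5% of the activity. Leukocyte elastase is a compact, disulfide-stabilised protease that is routinely assayed with several percent organic solvent to keep its substrates dissolved. Unfolding would be expected only at much higher methanol levels. A shift of a few percent in either direction is possible, but substantial inhibition is unlikely. Methanol can also compete with water for the acyl-enzyme, but that happens after p-nitroaniline has been released and would not suppress the signal.

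Colour is the other plausible source of error, because bark extracts absorb at 405 nm and may brown during storage. The final extract concentration is only 0.2 mg/ml, however, and the planned colour correction removes this contribution when each extract is corrected against its own blank. Protein binding by tannins or their oxidation products cannot supply residual inhibition here, since the supposition is that nothing affecting the enzyme survives.

The stored extract should therefore show about 0% inhibition, with corrected absorbance close to that of enzyme in buffer and individual wells scattering slightly on either side. Elafin should still inhibit strongly. A well containing 10% methanol in place of extract would document any small solvent effect, but it is unlikely to change the rounded result.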